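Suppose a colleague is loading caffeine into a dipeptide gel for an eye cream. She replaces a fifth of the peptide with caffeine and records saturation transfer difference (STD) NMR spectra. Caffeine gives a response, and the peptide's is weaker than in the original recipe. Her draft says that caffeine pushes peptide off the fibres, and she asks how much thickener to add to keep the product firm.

These spectra cannot justify a thickener. In some small-molecule gels, gelator STD drops whether stiffness rises, falls or holds, and an additive showing STD may be joining the network. That makes caffeine worth checking.

She should prepare a caffeine-free gel with four-fifths of the original peptide, then compare initial STD build-up slopes and dissolved peptide, integrated against a coaxial standard. Lower STD without extra dissolved peptide makes net displacement unlikely. Wet-gel carbon-13 cross-polarisation magic angle spinning NMR will reveal rigid caffeine. She should add thickener only if rheology shows the loaded gel is too soft.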